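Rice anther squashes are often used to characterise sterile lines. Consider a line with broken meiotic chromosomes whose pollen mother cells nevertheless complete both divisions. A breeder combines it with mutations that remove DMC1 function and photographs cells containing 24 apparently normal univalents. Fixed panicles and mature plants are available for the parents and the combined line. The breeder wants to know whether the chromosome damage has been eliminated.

Such images arise while sister chromatids are still joined, and cohesion probably keeps broken pieces in place. A damaged univalent can therefore look normal. Score fragments at anaphase II to early telophase II, after sisters separate, in roughly 50 cells per genotype from several plants. Accept rescue only if breaks are known to form and late fragmentation is near that of the DMC1-deficient parent. Check grain set against that parent too, although complete sterility would make this uninformative. The evidence from Arabidopsis is limited, so compare both divisions in rice directly.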